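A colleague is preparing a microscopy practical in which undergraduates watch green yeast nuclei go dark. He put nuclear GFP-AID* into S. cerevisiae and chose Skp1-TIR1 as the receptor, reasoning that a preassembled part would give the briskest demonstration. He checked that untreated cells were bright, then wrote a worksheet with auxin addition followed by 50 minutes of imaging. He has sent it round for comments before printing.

The class may end with the nuclei still glowing. Attaching Skp1 improves depletion in fission yeast, but it can slow it in S. cerevisiae, however sensible the assembly reasoning seems. With moderate receptor expression, he should allow about two hours for the fusion and about twenty minutes for plain TIR1. Bright untreated cells say nothing about speed, as preserving the starting signal is what the fusion does well.

He should switch to plain TIR1 under a medium-strength promoter. The cells may start roughly a third dimmer, which hardly matters for a demonstration. A stronger promoter would risk dimming them further.

Those figures have a narrow experimental basis, so a rehearsal is needed. He should prepare the same reporter with each receptor and with none. Before treatment, he can subtract background and calculate leak = 1 − F(receptor)/F(no receptor). He should then add 1 mM NAA to all three early log cultures and record F(t)/F(0) every few minutes. The receptor-free cells will show any fading from NAA or illumination. The worksheet should use the brightest strain that goes dark within the lesson.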